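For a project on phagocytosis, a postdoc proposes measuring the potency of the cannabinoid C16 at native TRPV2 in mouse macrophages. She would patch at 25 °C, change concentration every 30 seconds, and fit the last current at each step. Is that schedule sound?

Each point records however far the current has climbed by then. For rat TRPV2 in HEK293T cells, preheating greatly boosts C16 currents, but they climb for minutes at 25 °C. Should macrophages share that slowness, her points would run low.

She should first test whether one ramp to about 60 °C enlarges responses, watching low and top concentrations for three minutes each alongside vehicle. Measurable plateaus within 30 seconds justify her schedule. Otherwise, she should try 42 °C, adopting it if measurable currents settle on a steady baseline, or else check delivery and report fixed-time responses.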